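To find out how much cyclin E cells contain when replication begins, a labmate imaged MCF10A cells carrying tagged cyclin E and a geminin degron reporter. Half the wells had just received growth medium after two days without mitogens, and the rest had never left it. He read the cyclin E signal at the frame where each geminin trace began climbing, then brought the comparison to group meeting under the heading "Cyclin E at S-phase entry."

Nearly everyone would pick that frame first, and it suits his cycling wells. In the first cycle after starvation, however, EdU incorporation becomes detectable roughly an hour after the climb begins. He has therefore sampled the starved group early, while cyclin E levels may still be changing. For now, his heading should say "at APC/C-Cdh1 inactivation."

For a provisional answer, he can reread the starved cells one hour later, leave the cycling cells alone, and state the assumption. That hour is not firmly established and depends on how onset is detected, so he should then measure it.

This means repeating the movie, ending with a 10–15 minute EdU pulse while many cells are entering S phase, and fixing immediately. Using his existing onset detector, he should plot median EdU against time since onset for each condition, with 20–30 minute bins of preferably over 50 cells. The offset is where the curve lastingly exceeds reporter-low G1 background, and it should be near zero for cycling cells. He can then read cyclin E at onset plus the appropriate offset.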